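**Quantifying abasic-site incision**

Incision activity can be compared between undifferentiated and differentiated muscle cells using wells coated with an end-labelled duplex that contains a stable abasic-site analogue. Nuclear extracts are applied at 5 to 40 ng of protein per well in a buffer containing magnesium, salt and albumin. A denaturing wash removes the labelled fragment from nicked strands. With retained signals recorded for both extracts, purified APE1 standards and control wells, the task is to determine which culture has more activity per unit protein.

Convert the retained signals to enzyme activities with the standard curve before comparing the cultures. Signal levels off as substrate is consumed, so raw losses of label can understate a difference.

The buffer can be used as it stands. Crude extract becomes troublesome on small amounts of immobilized DNA at loads above roughly 0.5 µg per well, as are common in glycosylase assays. Binding proteins then appear to cover the substrate, and nonspecific competitor DNA is needed to recover activity. That boundary is approximate, but the largest load here is 40 ng, less than a tenth of it. There is no reason to repeat the plate with competitor, and the ordinary analysis applies.

1. Inspect the controls. Wells given buffer alone should retain their label, as should lesion-free duplex exposed to extract. Loss from the latter suggests nonspecific nuclease activity.

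2. Fit the APE1 standards to y = A·exp(−Bx) + C. Here y is the signal remaining and x is enzyme activity, while C is the signal left after exhaustive incision, A is the span above it, and B sets the steepness.

3. Transform each extract reading with x = −ln[(y − C)/A]/B. Set aside readings near C, where a small error in signal produces a large error in activity, and those indistinguishable from the buffer control.

4. Plot calculated activity against protein for each culture, and select the range that follows a straight line through the origin. If most wells have reached the plateau, dilute the extract further and measure again.

5. Divide activity by protein within that range and average the replicate wells for each preparation.

6. Compare the cultures across independently prepared extracts, reporting the ratio of their specific activities with its uncertainty.

A lower value obtained in this way can be read as lower incision activity in that extract.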